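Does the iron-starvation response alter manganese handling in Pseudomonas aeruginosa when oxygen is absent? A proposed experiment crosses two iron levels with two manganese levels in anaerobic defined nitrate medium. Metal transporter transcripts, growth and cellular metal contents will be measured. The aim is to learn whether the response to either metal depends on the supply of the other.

Start with what each measurement records. Optical density reflects biomass, elemental analysis reflects total metal, and PrrF reflects relief of repression by the iron sensor Fur. Using either of the first two to infer the third assumes that they move together.

In one or more strains they come apart. Anaerobic iron omission brings growth close to a standstill with little induction of PrrF or pvdS. The Fe(II)-binding protein calprotectin, added to replete medium, restricts growth less and lifts both about 30-fold or more, with no significant fall in cellular iron. An omission experiment could thus show no cross-talk simply because the iron response never started.

It follows that the treatment must be chosen by transcripts, and chosen locally, since laboratories obtain different results. Divide one preculture among triplicate replete, iron-omitted and calprotectin cultures at OD600 0.05. Replete medium contains 10 mM nitrate, 1 mM Ca, 5 µM Fe, 6 µM Zn, 0.3 µM Mn and 0.1 µM each of Cu and Ni. The third arm adds 10 µM human calprotectin heterodimer. After 8 h at 37°C, read PrrF, feoB and phuR, rather than the less dependable pvdA, pyoverdine or antR repression.

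The comparison also requires anaerobic growth. Plastic yields aerobic-like growth, so use stoppered, acid-washed glass purged for 2 h with 5% CO2 in N2. Calprotectin reduces nir transcripts, so look for elevated nirS in the untreated replete arm against an aerobic sample.

Finally, calprotectin also binds manganese and other metals, which could imitate cross-talk. Add an arm with calprotectin plus 5 µM heme, an iron source that restores growth, and assign to iron only the changes that reverse. Genes regulated by heme itself, including phuR, cannot be judged this way.

If omission strongly induces PrrF, build the crossed design on it for its specificity. If calprotectin alone succeeds, use it with a heme arm at each manganese level.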